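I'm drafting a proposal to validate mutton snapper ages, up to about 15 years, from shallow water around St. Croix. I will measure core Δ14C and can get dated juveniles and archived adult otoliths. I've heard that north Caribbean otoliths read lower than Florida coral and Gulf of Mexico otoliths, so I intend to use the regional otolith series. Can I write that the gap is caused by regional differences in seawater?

Write that seawater differences are the most likely cause. The gap itself needs no qualifier. North Caribbean red hind mostly fall below both references, tight as those are. Against Florida coral the difference is around 5‰ in the 1990s, enough to make matched ages about two years too low.

Your choice of reference can rest on a measurement. Budget for 8 to 10 St. Croix samples across your snappers' birth years, using age-0 otoliths and adult edges dated halfway through their formation. For each candidate curve, subtract the sample values from the curve's, then divide the mean and its confidence limits by the absolute slope. Positive values are years of underageing. You want a mean within about a year and no change over time.

The regional otolith series supports shallow north Caribbean mutton snapper ages to roughly 15 to 20 years, which covers your range. Propose that series, conditional on your juveniles falling inside its 95% prediction intervals and living in the water it represents, and keep "most likely" in your sentence about seawater.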